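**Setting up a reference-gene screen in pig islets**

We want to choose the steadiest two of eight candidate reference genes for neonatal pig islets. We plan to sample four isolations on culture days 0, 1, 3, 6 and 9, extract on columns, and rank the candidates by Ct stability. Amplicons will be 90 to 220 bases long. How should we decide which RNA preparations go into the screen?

**Best answer**

Your ranking assumes that all samples are equally fit to measure, although they come from material whose makeup changes over time. That puts a lot of weight on the admission test. A convenient proxy can admit damaged samples if whatever it detects is still present in the debris.

Here, the early cultures contain acinar cells, the likely source of RNase that wrecks the RNA. The tempting proxy is Qubit RNA IQ, whose dye for intact RNA may also bind folded ribosomal fragments, though this hasn't been tested. Admit those extracts and their Cts will run late, by different amounts for different transcripts. You could discard a perfectly steady gene because its template breaks easily.

Choose by electrophoresis. On the limited evidence available, IQ can look respectable for islet RNA that barely amplifies, so it cannot clear these samples until validated against traces from both intact and ruined preparations. Assume that days 0 and 1 are degraded until tested, with RNA integrity numbers (RIN) around 2 to 3.

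Note acinar contamination at each harvest, and put every extract on a TapeStation or Bioanalyzer. Look for comparable RINs of at least 7, be wary between 5 and 7, and reject anything lower. Plot each candidate's raw Ct against RIN at equal input to check your threshold. If the first two harvests fail throughout, rank the genes from day 3 onward and recommend them for that period only.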